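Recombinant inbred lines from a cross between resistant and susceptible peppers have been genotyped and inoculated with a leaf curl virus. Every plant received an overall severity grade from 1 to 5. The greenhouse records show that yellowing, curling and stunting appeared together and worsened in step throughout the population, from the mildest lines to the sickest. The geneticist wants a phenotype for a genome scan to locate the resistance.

Start with how a grade arises. Infection produces several symptoms, each with its own response to the amount of virus, and the scorer compresses them into one number.

Suppose that number behaves like G = max(Y, C, S), where the letters stand for yellowing, curling and stunting. If Y falls while C stays high, G hardly moves. This can happen when one gene placed in a susceptible background supplies only part of a donor's protection. Each symptom then needs its own score, judged alongside viral load against susceptible controls.

In these peppers, however, the symptoms move in step across the whole range of disease. Each therefore reflects one underlying severity, D. Since Y, C and S all rise with D, so does G, and no persistent symptom conceals improvement in another. Three separate scores would rank the lines in much the same order.

The overall grade is therefore a suitable phenotype. Average it across replicate plants for each line, run the usual genome scan, and set the significance threshold by permutation.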